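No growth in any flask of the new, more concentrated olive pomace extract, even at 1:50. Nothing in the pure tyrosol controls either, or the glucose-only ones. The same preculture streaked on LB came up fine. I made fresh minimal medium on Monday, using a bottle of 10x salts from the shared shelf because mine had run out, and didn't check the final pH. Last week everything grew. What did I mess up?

My bet is Monday's medium, and specifically the borrowed salts. The glucose controls failed while the preculture was alive, so this run tells you nothing yet about the extract's toxicity.

Most likely the bottle is a different recipe from yours, perhaps without nitrogen, or was made or labeled wrongly, leaving the pH or strength off. The other good possibility is an omission, especially if your own stock included magnesium or trace elements that the shared one leaves you to add separately.

Measure the pH of the leftover medium first. It should be near 7 for most bacterial recipes. Then ask whoever made the salts what went in, because a normal pH won't reveal a missing nutrient. Either way, make your own fresh stock.

To confirm overnight, inoculate three glucose cultures from one washed preculture: Monday's medium, new medium with the shared salts, and new medium with your fresh salts. If only the last grows, it was the bottle. If both new media grow, it was Monday's mixing. If none does, replace the glucose, magnesium and trace stocks, and use well-rinsed flasks and a fresh preculture.

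Once glucose works, repeat the extract series, checking pH after adding the extract because it is acidic. Include extract plus glucose to distinguish toxicity from a lack of usable carbon.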